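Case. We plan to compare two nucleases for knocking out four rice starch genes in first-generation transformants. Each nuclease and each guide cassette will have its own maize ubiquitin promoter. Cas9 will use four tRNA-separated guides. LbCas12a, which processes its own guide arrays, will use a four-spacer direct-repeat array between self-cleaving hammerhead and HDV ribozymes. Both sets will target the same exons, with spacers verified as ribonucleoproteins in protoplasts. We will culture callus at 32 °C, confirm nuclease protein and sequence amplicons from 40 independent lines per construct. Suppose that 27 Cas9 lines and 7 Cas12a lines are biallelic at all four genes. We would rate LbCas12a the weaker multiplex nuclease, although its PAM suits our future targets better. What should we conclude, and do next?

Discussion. Twenty-seven against seven out of forty is too large a gap for me to blame on chance. The Cas9 construct did better, but does that make Cas12a the weaker enzyme?

I know LbCas12a suffers in the cold, but 32 °C largely answers that. The promoters match, protein is confirmed, and shared exons make chromatin an unlikely explanation. The spacers also work as ribonucleoproteins. Those, however, were supplied as finished guides, so I need to follow the ones made in callus.

The Cas9 transcript is cut at its tRNAs by host enzymes, releasing four separate guides. The Cas12a transcript cuts off its own cap and tail through the ribozymes, leaving a short, unprotected array. Each repeat must then fold correctly and be bound by Cas12a before the RNA decays. Such arrays can work well, so I cannot call the design broken. Still, a spacer could pair with a neighbouring repeat or spacer, or an exposed end could be eroded, depleting one guide. The protoplast test bypassed all of this.

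Could one poor guide explain so much? Treating genes as roughly independent, Cas9's 68% implies about 91% biallelic editing per gene. Cas12a's 18% could mean 65% at every gene, or 91% at three and about 23% at the fourth. The total cannot distinguish those, yet in the second case the enzyme matches Cas9 at three targets simultaneously. The existing amplicons will show which pattern holds, although even a uniform deficit could reflect poor guide supply.

I am sure only that this construct is less effective, and I consider guide production a plausible enough cause not to abandon the more useful PAM. I would split the existing genotypes by gene and array position, then retransform with the same four spacers, each guide flanked by its own ribozyme pair, alongside the original array. If the weak targets recover, I would adopt Cas12a with that cassette. If they do not, I would use Cas9 for these four genes, rating Cas12a weaker in this system only if the deficit spans the targets.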